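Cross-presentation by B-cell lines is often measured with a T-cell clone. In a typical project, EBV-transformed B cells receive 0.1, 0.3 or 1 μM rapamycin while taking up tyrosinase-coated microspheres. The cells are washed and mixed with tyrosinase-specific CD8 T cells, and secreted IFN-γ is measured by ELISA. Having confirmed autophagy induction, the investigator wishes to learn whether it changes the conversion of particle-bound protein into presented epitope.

Secreted IFN-γ records every effect of a treatment on the coculture. Rapamycin pretreatment can reduce it despite thorough washing, even when the antigen is a minimal peptide requiring no processing. Viability, uptake and surface MHC-I may all appear normal. A net decrease should therefore be anticipated, and comparison with vehicle alone cannot identify its source.

The essential control is a parallel peptide arm at every dose, including vehicle. Adjust both antigens to give comparable, subsaturating responses, because surplus peptide masks inhibition. Within each experiment, compute

D = ln(particle response with drug / particle response with vehicle) − ln(peptide response with drug / peptide response with vehicle).

If both responses halve, for example, D is zero and there is no evidence of altered processing. Test D itself across independent experiments. Provided general suppression acts proportionally on both arms, a departure from zero indicates a particle-specific effect. Assign it to processing only if labelled-particle uptake cannot explain it, and seek confirmation with a second perturbation.

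Evidence for this suppression is limited, and its occurrence in a particular line should be checked in a pilot.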